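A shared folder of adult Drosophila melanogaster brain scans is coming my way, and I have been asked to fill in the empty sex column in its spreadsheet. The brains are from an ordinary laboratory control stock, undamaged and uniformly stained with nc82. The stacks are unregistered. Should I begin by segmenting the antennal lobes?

I'll begin in the protocerebrum, because the antennal lobes would leave me without the strongest evidence. The ring around the mushroom body peduncle, the arch above the central complex and their lateral junction show male enlargement more strongly, statistically, than DA1 does. Those three and the pars intercerebralis at the dorsal midline are visibly bigger in males, letting a practised eye sex raw stacks essentially without error. I'll learn them from known brains at matched depths, confirm my calls on a coded set, and fill in the column from all four.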